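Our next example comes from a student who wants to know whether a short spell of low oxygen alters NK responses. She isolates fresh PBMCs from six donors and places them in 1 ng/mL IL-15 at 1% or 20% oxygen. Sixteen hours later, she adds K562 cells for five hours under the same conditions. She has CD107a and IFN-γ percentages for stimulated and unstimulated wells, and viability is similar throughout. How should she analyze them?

Before comparing two cultures, ask whether the control has had time to become a different population. That matters when PBMCs spend a week in low-dose IL-15. The well-oxygenated NK cells go through successive divisions and make less cytokine, while the hypoxic ones hardly divide. This is the likely reason that an IFN-γ deficit on day 3 turns into an apparent advantage on day 7. Degranulation evens out too, although killing is still poor. In such experiments, you would take your flow measurements on day 3.

Now look at her clock. Her entire experiment lasts twenty-one hours, and resting NK cells need days to begin dividing in this medium. Neither arm has accumulated later generations, so she needs no division dye or extra harvest.

She should do the standard analysis. For each donor and marker, she subtracts the unstimulated percentage from the stimulated one, then compares the two oxygen levels with a paired test. She shows both arms and reads any difference at face value, as the effect of brief hypoxia on those responses.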